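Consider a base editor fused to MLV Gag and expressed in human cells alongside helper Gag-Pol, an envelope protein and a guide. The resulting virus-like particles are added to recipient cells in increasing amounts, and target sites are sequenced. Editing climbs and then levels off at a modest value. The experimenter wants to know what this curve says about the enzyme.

Let N be the particles taken up per cell, L the editors per particle, and k the effective activity per editor. In a simple model, the edited fraction is 1 − exp(−kNL). If uptake saturates, N stops growing and the plateau depends on kL. Sequencing alone therefore cannot distinguish a slow enzyme from a scarce one.

Next, consider what sets L. Helper forms particles without cargo, whereas every editor must be translated as one chain with Gag. Native viral Gag codons can thus hold L down even when the free editor expresses well. A cargo with large k, such as ABE8e, may conceal this.

The test is to change L while keeping the protein identical. Recode the fusion's Gag with human-optimized synonymous codons, leaving the helper and everything else alone. Produce both versions in parallel. Since p30 tracks particle number, the editor-to-p30 ratio by ELISA tracks L. Run dose curves and compare several sites at matched p30.

If loading and editing rise together, supply was limiting. For AncBE4max, expect roughly doubled cargo, with little benefit where editing is nearly complete. Other cargoes need their own test.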